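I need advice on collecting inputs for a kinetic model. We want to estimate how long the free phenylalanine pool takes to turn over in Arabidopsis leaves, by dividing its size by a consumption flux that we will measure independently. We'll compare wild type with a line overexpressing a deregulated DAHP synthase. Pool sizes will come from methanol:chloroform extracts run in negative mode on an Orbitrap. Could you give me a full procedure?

Your turnover time will inherit any error in pool size. That line should be rich in arogenate, and about half of it becomes phenylalanine in an unbuffered preparation. Both the pool and the turnover time could come out up to sixfold too large. Combining a pH 10 partition with alkaline resuspension brings conversion down to 1–5%.

Work on ice and centrifuge at 4 °C.

1. Extract 30–40 mg of frozen powder for one hour in 400 µL of 2:1 methanol:chloroform containing 25 µM norvaline, and centrifuge.
2. Combine 175 µL of supernatant with 75 µL of chloroform and 135 µL of 1% 2-amino-2-methyl-1-propanol, pH 10.
3. Vortex, centrifuge and freeze-dry 250 µL of the upper phase.
4. Take it up in 100 µL of 80% methanol with 1 mM NaOH.

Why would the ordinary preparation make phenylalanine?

Arogenate is its immediate precursor and is unstable to acid and heat, so it converts without an enzyme. Cold, alkaline handling protects it. Phenylalanine itself survives either way, which is why good recovery of a standard reveals nothing.

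5. Use PEEK-lined zwitterionic HILIC with an acetonitrile/water gradient containing 5 mM ammonium acetate and 0.2% acetic acid, plus 5 µM medronic acid in the aqueous solvent.
6. Expect two peaks at m/z 164.071, both fragmenting like phenylalanine. Quantify the one matching your standard's retention time. The later one comes from arogenate after the column.
7. If the model needs arogenate, calibrate that later peak against an arogenate standard. Its recovery is about half that of norvaline, so correct it using 10 µM enzymatically made ¹⁵N-arogenate in the extraction solvent. Label appearing at phenylalanine's retention time also exposes conversion.
8. Process second portions from both genotypes with water and no NaOH. Extra phenylalanine with unchanged tyrosine and tryptophan means any earlier values need rechecking.

Use the alkaline pool sizes for both genotypes in your model.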